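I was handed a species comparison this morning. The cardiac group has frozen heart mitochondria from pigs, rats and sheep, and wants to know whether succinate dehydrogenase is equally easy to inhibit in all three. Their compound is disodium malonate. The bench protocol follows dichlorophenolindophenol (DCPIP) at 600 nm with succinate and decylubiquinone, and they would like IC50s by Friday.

My first thought is whether the decylubiquinone matters. It does when an inhibitor occupies the quinone site, as carboxamide fungicides do. Added quinone then competes and raises the IC50, perhaps unequally across species. For such a compound I would follow succinate:cytochrome c reductase on endogenous quinone and check complex III with glycerol-3-phosphate.

But this is malonate, which binds where succinate binds. Decylubiquinone does not compete for that site, so the bench protocol is suitable. Bringing complex III into the measurement would gain me nothing. I will go ahead as follows.

1. I will prepare 25 mM phosphate at pH 7.5 with 0.3 mM cyanide, 3 µM rotenone and 1 µM antimycin.

2. I will adjust the three preparations to similar uninhibited activity, within the range where rate is proportional to the amount of sample.

3. I will preincubate each with 10 mM succinate for ten minutes to activate the enzyme, then add neutralized malonate over a range from micromolar to 20 mM. Controls will get the same volume of buffer.

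4. I will add 80 µM DCPIP, start with 50 µM decylubiquinone, and record the linear fall at 600 nm at one fixed temperature.

5. I will subtract a blank without succinate and fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 as the control rate and h as the slope. Independent preparations will give me the uncertainty.

The concentration I most need to hold constant is succinate, because that is malonate's competitor. Here IC50 = Ki × (1 + [succinate]/Km), so I will state the succinate concentration beside every value. If the group later wants binding constants, I will vary succinate for each species. For Friday, the ordinary dye assay answers their question.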